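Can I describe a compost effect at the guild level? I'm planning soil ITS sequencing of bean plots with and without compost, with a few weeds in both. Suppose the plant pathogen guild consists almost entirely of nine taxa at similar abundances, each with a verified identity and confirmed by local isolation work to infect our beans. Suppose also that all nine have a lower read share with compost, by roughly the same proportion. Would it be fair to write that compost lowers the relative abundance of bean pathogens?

Yes, provided the estimate from your replicated plots supports the decline. A guild total misleads when one taxon supplies most of the treatment effect and is assumed to attack the crop merely because a database calls it a plant pathogen. That is when you need to refit without it and investigate its hosts before interpreting the sum.

In the case you describe, nine similarly abundant taxa move together, so none can account for most of the change. Leaving out any one would leave about the same proportional decline. You also know that they infect your beans, so the weeds give you no reason to reassign the effect to another host.

Sum their reads for each plot, divide by total fungal reads, and fit your usual treatment model with any blocking. Give the effect size and its confidence interval. Keep the words "relative abundance", since the reads do not themselves measure disease or explain how compost acts. Go ahead and report it as a guild-wide decline in the share of bean pathogens.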